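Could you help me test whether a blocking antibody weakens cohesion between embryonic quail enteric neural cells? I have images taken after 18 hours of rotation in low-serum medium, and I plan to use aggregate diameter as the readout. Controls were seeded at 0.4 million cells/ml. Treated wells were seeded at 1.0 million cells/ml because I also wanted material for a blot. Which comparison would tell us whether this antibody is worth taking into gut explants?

Repeat the comparison at matched density before starting explants. Dense suspensions of these cells tend to produce smaller, much more numerous aggregates, so your seeding alone could mimic weakened cohesion. Self-limiting growth does not guarantee equal diameters.

Split one recovered preparation into antibody and control wells at 0.3 million cells/ml, where size barely depends on density. Rotate and harvest them together, tally small clusters too, and replicate across preparations. Since the density evidence is thin, include untreated wells at 1.0 million. Proceed only if the antibody's effect appears against density-matched controls.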